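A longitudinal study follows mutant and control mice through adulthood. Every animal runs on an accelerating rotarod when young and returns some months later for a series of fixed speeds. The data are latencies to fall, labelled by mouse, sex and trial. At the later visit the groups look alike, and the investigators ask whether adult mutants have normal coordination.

Start from what produces a long latency. A mouse can stay on because it is well coordinated or because it has learned how to handle the rod. Every session teaches that skill, and it carries over between protocols.

An impaired mouse that still learns may gain more from those sessions than a control does. Identical schedules can therefore shrink a clear deficit to nothing, even at demanding speeds. Adding animals only measures the shrunken gap more precisely.

It follows that separating the two explanations requires a test where practice offers less help:

1. Tabulate each animal's earlier trials and ages, including those months ago. How long masking lasts is uncertain.
2. Test naive littermates at the later age.
3. If there are none, introduce rapid reversals of direction, and rerun the familiar protocol alongside to check for decline with age.

A deficit only in naive mice or on the new task suggests compensation, although reversals are harder as well as newer. Normal performance there supports preserved coordination. Until then, state that the null comes from experienced mice and cannot exclude compensation.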